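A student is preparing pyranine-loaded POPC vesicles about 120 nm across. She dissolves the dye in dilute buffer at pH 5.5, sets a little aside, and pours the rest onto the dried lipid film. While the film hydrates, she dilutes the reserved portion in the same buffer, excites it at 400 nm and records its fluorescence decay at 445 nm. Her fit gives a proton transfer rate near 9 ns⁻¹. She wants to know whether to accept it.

**1. What would a hasty rejection get wrong?** It would apply an expectation for trapped dye to free dye.

**2. When is the bulk rate misleading?** Inside phosphatidylcholine vesicles, pyranine can transfer its proton about half as fast, probably through membrane interaction. Evidence is limited, so check such samples against free dye after removing external dye, which hides the slowdown.

**3. What should she do here?** Her portion never touched lipid. She should check the fit residuals as usual and accept 9 ns⁻¹, the expected rate in water.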